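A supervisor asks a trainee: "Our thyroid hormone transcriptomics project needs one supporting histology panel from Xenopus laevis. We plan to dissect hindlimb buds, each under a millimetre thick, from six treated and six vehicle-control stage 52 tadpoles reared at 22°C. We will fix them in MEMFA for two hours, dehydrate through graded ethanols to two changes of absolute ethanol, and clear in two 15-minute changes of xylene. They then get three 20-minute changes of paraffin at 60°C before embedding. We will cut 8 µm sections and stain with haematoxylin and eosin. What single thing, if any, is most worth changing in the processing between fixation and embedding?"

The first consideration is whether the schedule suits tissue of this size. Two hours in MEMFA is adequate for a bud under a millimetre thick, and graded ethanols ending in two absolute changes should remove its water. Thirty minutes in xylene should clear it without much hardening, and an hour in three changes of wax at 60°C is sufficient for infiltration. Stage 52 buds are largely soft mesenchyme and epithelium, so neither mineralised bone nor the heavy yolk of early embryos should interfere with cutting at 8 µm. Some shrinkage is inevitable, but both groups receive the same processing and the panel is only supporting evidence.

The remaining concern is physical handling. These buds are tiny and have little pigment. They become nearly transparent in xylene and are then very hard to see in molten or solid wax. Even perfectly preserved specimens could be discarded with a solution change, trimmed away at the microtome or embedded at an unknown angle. But does any of that reveal a fault in this protocol, or is it simply the care that every small specimen needs? A limb bud has a clear long axis and a cut base, so it can be laid flat under a dissecting microscope at embedding, and solutions can be drawn off while it is watched. Six animals per group also leave room for a lost or oblique specimen when the aim is one supporting panel.

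What would justify a change is something that kept reagents from reaching the centre, because careful handling could not rescue that. No point in these buds is more than half a millimetre from a surface, even in the treated group. The packed yolk that makes blastulae and gastrulae awkward to section was consumed long before stage 52, so special schedules for those embryos have no bearing here, and longer in xylene would offer nothing to offset the risk of hardening.

Nothing between fixation and embedding needs changing. Dehydrate as planned, clear in two 15-minute changes of xylene, give the three 20-minute changes of wax, and embed.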